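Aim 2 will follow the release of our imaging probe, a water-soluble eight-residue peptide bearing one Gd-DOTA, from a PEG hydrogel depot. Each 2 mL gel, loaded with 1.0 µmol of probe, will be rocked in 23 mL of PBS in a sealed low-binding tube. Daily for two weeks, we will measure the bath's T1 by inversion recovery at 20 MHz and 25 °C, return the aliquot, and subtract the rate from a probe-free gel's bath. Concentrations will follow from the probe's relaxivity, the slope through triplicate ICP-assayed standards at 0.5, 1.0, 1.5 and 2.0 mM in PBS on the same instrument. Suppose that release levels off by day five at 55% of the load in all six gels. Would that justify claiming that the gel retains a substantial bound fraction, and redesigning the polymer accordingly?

The bath cannot receive the whole load, since an inert gel would keep 2 mL of the total 25 mL, but that only lowers the expected plateau to 92%. Slow diffusion is a poor explanation for a level that holds from day five to day fourteen. Sealed low-binding tubes and returned aliquots leave little room for losses, Gd-DOTA is stable in PBS, and the blank covers anything the polymer sheds.

Is the signal too small? Even if the probe spread evenly, the bath would be only 40 µM. With a typical relaxivity of 6 per mM per second, that adds 0.24 per second to a background near 0.35, which inversion recovery measures comfortably.

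That concentration bothers me for another reason, though. A probe molecule in my standards has neighbours at 12.5 to 50 times the highest concentration it will meet in the bath. Short peptides can be freely soluble and still associate at millimolar levels. In a cluster the chelate tumbles more slowly, which raises its relaxivity at 20 MHz, whereas in the bath it could be a rapidly tumbling monomer. I would then be dividing by too large a slope. To make 92% read as 55%, the slope need only be about 1.7 times the dilute value, which is plausible for such assembly.

Would my controls reveal that? ICP establishes how much gadolinium the standards contain, but not how it tumbles. The line could look straight if association begins below 0.5 mM, and all six gels would agree because they share one calibration. I have no evidence that this peptide does associate, so binding remains possible, but these measurements cannot separate the two.

I am confident that the plateau alone would not justify the claim, and I would hold off the redesign. I will measure gadolinium by ICP in the final baths and the digested gels. About 0.08 µmol in each gel would point to simple equilibration and a calibration error, while about 0.45 µmol would establish real retention and justify revisiting the polymer.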